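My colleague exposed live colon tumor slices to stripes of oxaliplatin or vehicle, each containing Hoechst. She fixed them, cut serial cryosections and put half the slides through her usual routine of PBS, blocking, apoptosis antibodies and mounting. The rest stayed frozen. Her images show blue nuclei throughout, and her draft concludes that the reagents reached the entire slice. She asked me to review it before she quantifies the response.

These images cannot establish where delivery occurred. Hoechst can remain in stripes through fixation and sectioning, then reach all nuclei during rehydration. She should return to the adjacent frozen slides, warm them enclosed with desiccant, air-dry them in darkness and image them with no liquid or coverslip. She can then immunostain, register each result to its dry image by tissue landmarks, and score the lanes defined there. Because support for this effect is only qualitative, she should also rephotograph one striped section after wetting to see whether it explains her uniform signal.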